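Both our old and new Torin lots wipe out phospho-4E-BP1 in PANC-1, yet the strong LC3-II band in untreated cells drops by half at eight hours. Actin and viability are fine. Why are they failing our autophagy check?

Your Torin is very likely fine, and the check is giving a false failure because it assumes LC3-II must rise. Both lots inhibit mTOR, and PANC-1 has high basal autophagy. LC3-II is itself degraded in lysosomes, so eight hours of faster turnover can shrink the band even as more autophagosomes form.

To confirm this, run vehicle, Torin at your usual dose, 100 nM bafilomycin A1, and Torin plus bafilomycin, for two to four hours and for your usual eight. Add the drugs together, so that Torin cannot deplete the LC3 pool first. Bafilomycin should prevent the fall, and more LC3-II with the combination than with bafilomycin alone shows increased flux. Load lightly, perhaps 10 µg, because a saturated band will hide the difference. You can also probe your existing lysates for p62, where a fall would support faster turnover.

If bafilomycin restores the band but the combination is no higher, basal flux may be near its ceiling, so try one to two hours in freshly fed, subconfluent cells. If the band stays low despite bafilomycin, reduced LC3 synthesis could be contributing, since Torin also suppresses translation. A HaloTag-LC3 processing assay would measure degradation more directly.

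For future lots, I'd make loss of phospho-4E-BP1 the pass criterion, ideally over a short dilution series against the old lot. If you also need an autophagy readout, set the expected range from at least three independent runs of the old lot at fixed dose, time and density, and accept a fall within that range that bafilomycin prevents. Alternatively, use a line with lower basal activity such as U2OS.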